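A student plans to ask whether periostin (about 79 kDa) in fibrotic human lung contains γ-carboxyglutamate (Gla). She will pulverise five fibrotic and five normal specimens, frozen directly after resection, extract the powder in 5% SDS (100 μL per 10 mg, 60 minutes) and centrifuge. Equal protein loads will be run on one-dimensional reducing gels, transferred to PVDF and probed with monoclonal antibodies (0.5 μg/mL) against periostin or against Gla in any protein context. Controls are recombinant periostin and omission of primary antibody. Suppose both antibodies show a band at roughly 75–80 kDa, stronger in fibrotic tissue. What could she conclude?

The inference depends on whether both antibodies are seeing the same molecule. A whole-lung SDS extract contains many proteins at 75–80 kDa, and the Gla antibody will recognise any suitably carboxylated one. Prothrombin, protein S and Gas6 all run in or near this region on reducing gels, and each carries about ten or eleven Gla residues.

There is probably enough of them to matter. Plasma contains about 100 μg/mL prothrombin, so if unperfused lung is roughly 5–10% plasma, a 10 mg sample holds around 50–100 ng. That puts nanogram amounts in a lane, within reach of a western blot. A stronger band in fibrosis doesn't distinguish the possibilities, because vascular leakage and local coagulation can raise clotting factors while fibroblasts independently make more periostin.

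Her controls don't resolve this either. Recombinant periostin shows where periostin runs and that its antibody works, while omitting the primary tests only for secondary antibody background. Neither identifies the protein carrying the Gla.

She could conclude that fibrotic lung contains more extractable periostin and more Gla-reactive material of similar size, but not that periostin contains Gla. To test that, she should immunoprecipitate periostin after diluting or removing the SDS, then probe the precipitate and depleted extract for Gla, periostin and prothrombin, with a known Gla protein as a positive control. Two-dimensional gels would also help, since prothrombin and protein S are considerably more acidic than periostin. If the Gla signal follows periostin, mass spectrometry designed to detect Gla peptides could confirm the modified sites.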